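Bacteria held back by methylglyoxal, a component of honey, often start growing sooner when catalase is added. That is awkward, because catalase is used to destroy honey's peroxide and so measure its contribution. Subtracting the catalase result can give peroxide credit for some of methylglyoxal's work.

In leaves, streptomycin is used to halt chloroplast protein synthesis and photosystem repair. It also delays clearance of the pigment zeaxanthin, apparently indirectly, even when fluorescence shows no added damage. Both reagents reach beyond their stated purpose, and the routine readout gives no warning.

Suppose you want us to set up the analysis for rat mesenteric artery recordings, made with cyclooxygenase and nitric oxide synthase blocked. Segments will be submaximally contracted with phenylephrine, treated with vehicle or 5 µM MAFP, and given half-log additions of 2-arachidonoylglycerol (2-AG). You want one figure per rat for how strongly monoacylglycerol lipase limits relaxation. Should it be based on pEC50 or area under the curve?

Either figure would be a with-and-without difference, which absorbs whatever else the reagent does. MAFP is your catalase, the lipase is your peroxide, and tone lost to MAFP itself is the misassigned share. As with the leaves, an ordinary-looking trace won't clear the drug. You could report an inflated role for the enzyme.

With honey, matched controls allow a rough adjustment. Here no correction is established, so the fix belongs in the bath. MAFP above 30 nM, like the inhibitor JZL184 above 300 nM, reportedly relaxes these arteries unaided, although the evidence is scant and the mechanism unknown. Use 30 nM MAFP for 40 minutes, which is sufficient for potentiation. Confirm with 300 nM JZL184 for the same time, since MAFP blocks other hydrolases too. Send us inhibitor-only and vehicle traces from contracted segments first, covering a whole curve's duration, and lower the concentration if the drug reduces tone. Once those traces match, we'll compare pEC50 values if the 2-AG responses plateau, and areas if they don't.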